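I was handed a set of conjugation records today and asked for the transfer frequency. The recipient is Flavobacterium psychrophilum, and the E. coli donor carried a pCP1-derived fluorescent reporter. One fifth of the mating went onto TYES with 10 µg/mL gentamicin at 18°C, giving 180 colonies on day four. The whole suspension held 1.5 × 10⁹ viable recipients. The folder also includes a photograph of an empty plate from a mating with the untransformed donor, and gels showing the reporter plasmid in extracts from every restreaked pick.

Can I use this count as it stands? I would doubt it if it came from week-old tetracycline-TYES, where this organism can form hundreds of colonies without receiving anything. These plates contained gentamicin, though, so that leak does not apply. Day four is when real transconjugants should be visible, and the empty control and the extracts agree. I have no reason to rebuild or repeat anything.

I will do the ordinary calculation: 180 / (0.2 × 1.5 × 10⁹) gives 6 × 10⁻⁷ transconjugants per recipient. That goes in the report.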